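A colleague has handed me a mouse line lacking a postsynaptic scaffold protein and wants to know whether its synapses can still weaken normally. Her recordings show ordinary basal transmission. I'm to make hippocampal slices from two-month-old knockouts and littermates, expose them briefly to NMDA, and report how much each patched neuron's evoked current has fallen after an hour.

Before comparing genotypes, I need to think about which neurons will last that hour. In slices of this age, just 3 minutes of 20 µM NMDA followed by a plain wash can leave some irreversibly depolarized. The likely cause is that agonist stays in the tissue while depolarization keeps magnesium out of the channels. If the knockout changes vulnerability, excluding those cells could create or conceal a plasticity difference.

I'll keep that dose and duration but follow it at once with 100 µM APV for 5 minutes to block the receptors, and only then wash. The bath solution will have 1.3 mM magnesium and 1 mM sodium ascorbate from baseline onward. Depression is still induced under these conditions.

Timing deserves most of my attention. Late APV leaves the cells exposed, while early APV could suppress depression and resemble a phenotype. It gets its own primed line, with the same delay as the NMDA line.

Each genotype also needs time-matched APV-only controls. I can't assume how well this protects the mutant, so I'll report failed recoveries alongside the currents.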